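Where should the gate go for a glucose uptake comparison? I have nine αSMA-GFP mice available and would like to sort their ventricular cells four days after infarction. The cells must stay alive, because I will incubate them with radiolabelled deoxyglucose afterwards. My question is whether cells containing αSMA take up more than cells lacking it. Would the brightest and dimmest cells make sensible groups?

Most people would first tighten the green gate and confirm by antibody that the cells inside it contain αSMA. That check will pass, but it tells you nothing about your dim group. In αSMA-GFP hearts on day 4 after infarction, most GFP-positive cells have the protein, while about four fifths of the cells with the protein are GFP-negative. A stricter green gate leaves them outside it, and choosing dim cells does not establish that they lack αSMA.

You need high purity, meaning the share of GFP-positive cells that contain αSMA, and also high capture, meaning the share of αSMA-positive cells that show GFP. Both are high by day 10, so I would do this:

1. Harvest ten days after infarction, accepting that you lose the early biology.
2. Digest the ventricles to a cell suspension.
3. Add 7AAD and exclude the dead cells that take it up.
4. Set GFP background with fibroblasts from uninjured hearts.
5. Sort the GFP-positive and GFP-negative cells.
6. Fix a little of the negative fraction and stain it for αSMA before describing it as αSMA-negative. Expect few stained cells.

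The reason for the early mismatch is unsettled. GFP may lag behind the protein, or the missed cells may be vascular mural cells, which also express αSMA. In the latter case, early GFP-negative fibroblasts could still be a valid comparator. Day 10 works either way.

For a question that requires another day, co-stain a sample from that day for αSMA and a fibroblast marker. Among fibroblasts, divide the double positives by all GFP-positive cells and then by all αSMA-positive cells. Sort on GFP if both ratios are high, and otherwise try later.

Your question does not require early cells, so book the sorter and the uptake assay for day 10.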